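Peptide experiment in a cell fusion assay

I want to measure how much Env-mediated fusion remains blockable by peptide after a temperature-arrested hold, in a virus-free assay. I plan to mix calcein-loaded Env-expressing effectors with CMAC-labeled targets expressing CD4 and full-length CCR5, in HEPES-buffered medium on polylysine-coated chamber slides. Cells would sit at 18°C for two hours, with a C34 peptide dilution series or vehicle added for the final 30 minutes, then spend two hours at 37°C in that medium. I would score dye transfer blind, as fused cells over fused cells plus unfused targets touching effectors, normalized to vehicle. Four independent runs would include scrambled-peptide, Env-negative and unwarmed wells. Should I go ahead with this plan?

C34 binds the gp41 coiled coil exposed after receptor engagement and prevents it from folding into the six-helix bundle. A cool hold allows receptor engagement while largely preventing fusion, so the question is how much subsequent fusion still passes through a step that the peptide can block.

One concern is that 18°C may be too cold for some Envs to expose the binding site fully. That would matter if the peptide were washed out before warming, because weak inhibition could then reflect poor access during the hold. Here it remains present at 37°C and can bind as sites appear. The result will not show that binding occurred in the cold, or how far Env advanced there, but neither is needed to measure how much fusion remains blockable.

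Conversely, some cells might fuse before the peptide arrives and appear resistant. This is unlikely to be extensive at 18°C, and the unwarmed wells measure it directly. Calcein leakage or overlapping cells could mimic transfer, but CMAC is retained in the targets, and Env-negative wells reveal the background of apparently double-labeled cells. The scrambled peptide checks for nonspecific inhibition, while HEPES limits pH drift during the hold.

The denominator could mislead if the peptide changed the number of cell contacts. However, C34 acts downstream of CD4 binding, and polylysine helps keep the cells in place, so blocked pairs should remain countable. Including fused cells in the denominator also avoids inflating the score as pairs are consumed. Two hours at 37°C may bring vehicle wells to a plateau, making the apparent potency specific to this schedule, but that suits an endpoint measurement.

I would go ahead as planned. I am reasonably confident that the design will measure the fusion still sensitive to C34 after this hold, and the existing controls should expose the main remaining risks.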